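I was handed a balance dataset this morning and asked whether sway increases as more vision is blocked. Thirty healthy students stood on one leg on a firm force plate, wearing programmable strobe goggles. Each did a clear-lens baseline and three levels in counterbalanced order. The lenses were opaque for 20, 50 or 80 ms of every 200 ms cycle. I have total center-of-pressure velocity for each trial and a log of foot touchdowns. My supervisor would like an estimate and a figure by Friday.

The natural first move is to regress sway on the fraction of time blocked, treating the levels as increasing doses. Is there any reason I shouldn't?

That approach goes wrong when goggles hold the clear interval constant and stretch the opaque one. Higher levels then block more vision but flicker more slowly, and the nominally easier level can be just as destabilizing. Here, though, every cycle lasts 200 ms. Frequency is 1 / 0.2 = 5 Hz throughout, and the occluded fractions are 10%, 25% and 40%. Flicker rate cannot explain differences among these levels, so I can go ahead with the ordinary trend analysis.

First, I'll check the raw velocities and touchdown log for recording faults and incomplete trials, then average each student's valid trials within each condition.

Second, I'll calculate percent change as 100 × (level − baseline) / baseline. The clear-lens condition supplies the reference, and the slope will come from the three strobe levels.

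Third, I'll fit a mixed model with percent occlusion as a numeric predictor and presentation position as a covariate. Each student gets a random intercept, plus a random slope if the data support one. I'll test the overall slope two-sided.

Fourth, I'll look at the residuals and the three means, as I would for any dose-response fit. An ordered dose can still produce a curved or flat response. If a line fits poorly, I'll report the differences between adjacent levels.

Finally, I'll plot each student's values against percent occlusion and overlay the means with confidence intervals. My supervisor will get the change in sway per ten percentage points of occlusion, with its 95% interval, described as applying to healthy students between 10% and 40% occlusion at 5 Hz. The existing recordings are enough to do this.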